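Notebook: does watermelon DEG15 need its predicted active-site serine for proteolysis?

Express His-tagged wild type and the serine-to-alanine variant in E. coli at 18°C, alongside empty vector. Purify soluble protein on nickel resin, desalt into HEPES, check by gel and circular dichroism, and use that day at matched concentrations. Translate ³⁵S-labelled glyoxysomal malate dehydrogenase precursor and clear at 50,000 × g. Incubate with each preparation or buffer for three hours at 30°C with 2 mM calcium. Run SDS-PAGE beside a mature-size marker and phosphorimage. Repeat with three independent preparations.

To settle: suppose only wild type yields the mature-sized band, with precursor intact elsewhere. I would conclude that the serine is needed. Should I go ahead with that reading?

The first thing to consider is whether something other than DEG15 could produce the mature-sized band. E. coli has its own Deg proteases, and a single nickel step leaves contaminants. However, these should also appear in the empty-vector and variant preparations. A contaminant that follows only wild type through three purifications and cuts at the expected position is unlikely. Processing activity in the translation mixture, or a shorter product from internal initiation, would show up in the buffer control.

Bacterial expression also assumes that a plant enzyme can work without its native partners or compartment. DEG15's processing activity is favoured by calcium-dependent dimerization, and you supply calcium in a buffer that will not precipitate it. Glyoxysomal malate dehydrogenase precursor is a natural substrate, carrying the cleavable N-terminal targeting sequence. Most directly, cleavage by wild type would show that the conditions suffice. Loss of label with the presequence is no obstacle when the mature product is visible.

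The variant might instead fail because it is misfolded. Serine to alanine is a small change, though, and you compare fresh, soluble proteins at matched concentrations with a circular dichroism check. That cannot exclude a subtle change in assembly, but loss of the predicted nucleophile is a much simpler explanation. A three-hour endpoint could conceal a partial defect if both proteins finished the reaction, but that concern disappears when the variant leaves the precursor intact. Gel mobility does not identify the exact bond cut, which your conclusion does not require.

I would go ahead as planned and conclude that the serine is needed for detectable processing of this precursor under these conditions. The risk of being misled looks low, and I am quite confident that your controls cover the plausible alternatives.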